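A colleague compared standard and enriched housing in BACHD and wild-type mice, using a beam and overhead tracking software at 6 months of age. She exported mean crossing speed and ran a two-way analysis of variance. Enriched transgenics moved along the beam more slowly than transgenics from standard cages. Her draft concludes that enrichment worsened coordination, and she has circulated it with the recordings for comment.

Speed alone cannot support this conclusion. The draft takes for granted that impairment slows a mouse, yet BACHD animals aged 2 to 12 months can outpace healthy littermates on beams and poles even while failing earlier on the rotarod. Young N171-82Q mice can be similarly quick on the pole. For this model, age and task, slowing could represent recovery.

The most useful revision is to compare the two genotypes in standard housing, using a two-sided test. That establishes which way the disease moves speed on this beam, a necessary check because findings differ between laboratories. She should then ask whether enrichment moves the transgenics toward wild-type values.

Someone unaware of the groups should also count slips and falls per crossing. If the overhead view hides the paws, side-view recordings will be needed. Speed closer to wild-type with fewer slips would favor a benefit, whereas slowing with more slips would favor harm. The revised draft should lead with errors, show speed beside them, and use rotarod performance as corroboration.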